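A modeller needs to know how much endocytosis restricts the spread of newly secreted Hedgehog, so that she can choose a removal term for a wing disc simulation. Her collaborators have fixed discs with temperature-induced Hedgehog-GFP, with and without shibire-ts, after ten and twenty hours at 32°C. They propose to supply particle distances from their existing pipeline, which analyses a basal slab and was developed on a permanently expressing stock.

The slab was chosen in tissue with a different expression history. Its effect on the distances follows from how the signal arises.

After a block, total signal is S = O + N, where O was made beforehand and N afterwards. Constitutive discs accumulate S on basal membranes, but this may reflect O or the greater dose. It does not locate N.

1. To make O negligible, start Gal80ts-controlled expression and the shibire-ts block with one shift from 18°C to 32°C. Supply wild-type Dynamin and a marker in producing cells, and fix promptly. Include uninduced, unblocked and constitutive controls.
2. At distance d, observed counts equal f(d) × n(d), where n is the true count and f is the fraction inside the imaged depth. New Hedgehog under the block forms apically biased puncta without basal buildup, so a basal slab makes f small. Nothing guarantees that f is equal across distances or genotypes, so normalization cannot be trusted to cancel it. Above all, therefore, image the full depth and lumen at 0.5 µm spacing. Inspect XZ projections and distinguish peripodial expression.
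3. False particles distort n, so set thresholds on uninduced discs, starting at a minimum volume of 0.03 µm³.
4. Define d as the shortest three-dimensional distance to the marked source. Because totals vary, calculate p(bin) = bin count / disc total before averaging.
5. Compare per-disc medians, 90th percentiles and fractions within the roughly 8 µm high-Patched stripe. Blocking may extend the tail by a few micrometres while barely moving the median.
6. Verify the block against phalloidin and Patched in orthogonal views. Nearly all puncta should be surface-associated, with no cytoplasmic Patched-positive ones. Continuous basal labelling calls for a check on leaky expression.

These expectations rest on few discs, so give the modeller the disc-to-disc variation too. The distances describe accumulation of tagged, Gal4-driven protein and do not establish its route.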